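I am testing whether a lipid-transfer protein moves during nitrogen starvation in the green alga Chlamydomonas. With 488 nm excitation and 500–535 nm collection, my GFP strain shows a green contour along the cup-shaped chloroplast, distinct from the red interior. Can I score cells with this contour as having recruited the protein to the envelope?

First show that the contour is GFP. Chloroplast autofluorescence can form a green outline, so neither shape nor separation from red chlorophyll settles it. Compare its green-channel lifetime with the chloroplast interior and with unmistakable GFP in your alga. GFP typically gives 2–3 ns, and background is usually shorter. Alternatively, unmix spectra using GFP and unlabeled chloroplasts as references. The limited evidence for this artifact comes from leaf cells, so include equally starved, untagged algae at identical settings. Consider envelope recruitment only for contours that carry GFP's signature.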